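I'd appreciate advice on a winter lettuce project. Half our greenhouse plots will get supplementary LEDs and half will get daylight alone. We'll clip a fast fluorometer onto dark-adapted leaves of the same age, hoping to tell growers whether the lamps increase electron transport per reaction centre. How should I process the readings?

Check whether your answer survives allowing for excitation shared between photosystem II units, which routine equations omit. In Phalaenopsis, growth-light differences can lose significance or reverse with that adjustment. Whether this carries over to greenhouse lettuce is unsettled.

Using fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and peak (Fm), obtain W = (F100−F50)/(FJ−F50), WE = 1−[(FJ−F300)/(FJ−F50)]^(1/5), VJ = (FJ−F50)/(Fm−F50) and finally C = (WE−W)/[VJ×W×(1−WE)].

Scale each recording's fluxes by its own 1 + C, compare factors between treatments, and test both versions identically. Announce an increase if both support it. If only one does, present both and describe it as model-dependent.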